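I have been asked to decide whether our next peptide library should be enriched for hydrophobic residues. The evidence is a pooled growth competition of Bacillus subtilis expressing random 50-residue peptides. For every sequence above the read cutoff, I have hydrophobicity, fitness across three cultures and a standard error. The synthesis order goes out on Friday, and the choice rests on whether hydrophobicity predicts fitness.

First I'll group sequences into families, using single linkage on mismatch counts wherever changing the cutoff leaves the groups intact. Mutated copies of one clone survive read cutoffs, turn up in every culture and can supply a fifth of the points. A single successful, hydrophobic ancestor could thus manufacture the whole trend.

Then I'll fit fitness against hydrophobicity with family as a random effect, and refit using only each family's most precisely measured member. I'll recommend enrichment only if the slope and its interval support it both ways.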